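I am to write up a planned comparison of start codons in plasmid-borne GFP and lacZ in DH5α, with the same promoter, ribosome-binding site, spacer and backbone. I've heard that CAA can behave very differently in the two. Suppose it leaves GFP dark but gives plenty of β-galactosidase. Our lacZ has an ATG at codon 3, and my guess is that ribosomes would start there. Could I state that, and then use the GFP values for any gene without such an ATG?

I can do neither. The effect itself is real: in DH5α, CAA is silent in GFP yet beats GTG in lacZ with identical upstream parts. Initiation at codon 3 is a plausible but unproven reason, and assay or growth-phase differences could contribute. Lacking a second start therefore doesn't guarantee that a gene follows the GFP values. I'll report any difference plainly and offer the nearby ATG as a possible explanation. For each new gene, I'll measure my candidate codons against ATG in that gene before choosing one.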